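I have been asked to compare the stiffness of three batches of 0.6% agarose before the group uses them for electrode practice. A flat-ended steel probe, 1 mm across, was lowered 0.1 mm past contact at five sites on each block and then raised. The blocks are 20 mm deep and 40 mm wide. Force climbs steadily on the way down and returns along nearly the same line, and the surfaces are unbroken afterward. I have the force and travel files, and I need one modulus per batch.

The natural first move is to fit the loading slope and convert it to a modulus. Is there any reason not to?

There would be if the probe had punctured the gel. Once inside, a blunt tip can open conical cracks and compress material ahead of it, giving a slope tens of times that of a sharp, thin tip cutting straight. Shaft friction can add a large rise too. I would then need dye imaging and a friction check before interpreting the slope.

But these surfaces are unbroken, and unloading retraces loading. There is no crack and no buried shaft. This is elastic indentation, so I will use the ordinary calculation.

1. I will subtract the baseline and locate contact in each trace.
2. I will subtract the instrument's deflection from stage travel to get indentation depth.
3. I will fit force against depth over the linear region to get the slope S, leaving out the initial stretch where the face seats itself.
4. I will apply the flat-punch formula, E = S(1 − ν²)/(2a), with radius a = 0.5 mm and an assumed Poisson's ratio ν = 0.5. With S in mN/mm, E comes out in kPa. The blocks are large enough that boundary corrections are small.
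5. I will report each batch's mean and the spread among sites, along with loading speed and temperature.

Locating full contact deserves the most care, since a slightly tilted face could use up much of such a short stroke. Findings on probe forces in agarose vary between labs, so I will also repeat one site at half the depth and confirm that the slope holds.

My report will describe these values as stiffness only. They will not tell the group whether the gel fractures like brain.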